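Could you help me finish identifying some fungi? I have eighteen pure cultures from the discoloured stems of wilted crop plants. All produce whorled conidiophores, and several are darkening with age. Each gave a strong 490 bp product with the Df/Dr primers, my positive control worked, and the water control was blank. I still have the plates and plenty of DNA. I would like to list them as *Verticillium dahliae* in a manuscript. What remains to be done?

You need a sequence from all eighteen before you name them. Df/Dr can give that same product from *Gibellulopsis nigrescens*, which resembles *V. dahliae* and shares hosts with it. The primers have also amplified *V. isaacii* and *V. longisporum* A1/D1. Your controls show that the reaction worked and the reagents were clean, but neither tests specificity.

1. For now, label each culture "presumptive *V. dahliae*; *G. nigrescens* not excluded". Evidence on how often the primers cross-react is limited, and conditions may matter, so run known *G. nigrescens* DNA in your assay if you can get it.
2. Amplify ITS with the universal primers ITS1/ITS4 and sequence it, however convincing the original band was. This step matters most. Repeat poor reads and repurify any mixed culture.
3. Align your reads with authenticated references for all ten *Verticillium* species and *G. nigrescens*. Trim to equal length, build a bootstrapped tree and root it on *Gibellulopsis*. Avoid naming from the top database hit, because true *V. dahliae* often matches records labelled *V. longisporum*.
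4. Run the A1f/A1r PCR with *V. longisporum* DNA as a positive control. That hybrid gives a 310 bp band, whereas *V. dahliae* gives none. You need this test because its A1/D3 lineage carries *V. dahliae*-type ITS.
5. Look again at the darkening plates. *V. dahliae* makes microsclerotia, while *G. nigrescens* makes only chlamydospores. Finding neither proves nothing, since cultures can stop producing them.
6. Sequence actin or elongation factor 1-alpha wherever the placement is ambiguous. Minor ITS variation within the species is normal.
7. List an isolate as *V. dahliae* when it groups with those references and is A1-negative in a run whose positive control worked.

If a clean sequence contradicts the band, believe the sequence. Microsatellite profiles can support a name but are not validated alone, and LAMP can err in both directions, so neither replaces sequencing.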